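Paired pipette recordings are meant to count connections between neurons. I've been reading that in rat hippocampal slices they can find far fewer than voltage imaging does, possibly because approaching pipettes spill ATP and GTP that quiet the synapses. The traces still look clean. What strikes me is that an instrument may be acting before anyone starts measuring with it.

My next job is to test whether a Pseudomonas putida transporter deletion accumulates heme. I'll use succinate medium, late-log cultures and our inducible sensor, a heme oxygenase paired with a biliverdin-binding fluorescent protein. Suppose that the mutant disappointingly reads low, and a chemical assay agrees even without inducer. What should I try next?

All my samples would have lived with a tool capable of changing them, so they could share a disturbance that repetition would never reveal. The uninduced construct is my approaching pipette: nominally idle, but possibly leaking an enzyme that eats heme. I might discard a correct hypothesis. And while an electrophysiologist can change the pipette solution, my sensor needs its suspect ingredient to work, so the whole thing must go.

Uninduced doesn't mean sensor-free. In P. aeruginosa, a mutant's deficit can survive both checks yet become an increase without the sensor. For P. putida that is only a suspicion. I'll grow empty-vector versions of both genotypes beside the induced and uninduced ones, and assay heme chemically per unit biomass. If the mutant-to-wild-type ratios differ, I'll judge the deletion by the empty-vector pair.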